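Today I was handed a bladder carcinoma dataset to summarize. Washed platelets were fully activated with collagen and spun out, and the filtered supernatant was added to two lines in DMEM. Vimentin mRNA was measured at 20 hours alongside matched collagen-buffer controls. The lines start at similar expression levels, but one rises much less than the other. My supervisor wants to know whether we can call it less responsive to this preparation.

A small vimentin response in DMEM makes me ask whether the stimulus arrived intact. When whole washed platelets enter that medium, its calcium can blunt induction, probably by letting them activate before reaching the monolayer. That is when I would titrate EGTA before judging a line.

These wells, though, received filtered supernatant. The platelets were deliberately activated in a tube and then removed, so none remained to activate too early. Chelation has nothing to protect here, and it could disturb junctions and attachment. I will analyze the experiment as it stands.

For each sample, I will subtract the reference gene Ct from the vimentin Ct, then subtract the corresponding value for its matched control. Fold induction is 2 raised to the negative of that difference. I will compare the lines on the log scale across independent preparations, after checking that the reference gene is stable.

Their similar baselines mean that starting expression does not explain the gap. If it holds across preparations, I will report that this line responds less to platelet releasate at 20 hours.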